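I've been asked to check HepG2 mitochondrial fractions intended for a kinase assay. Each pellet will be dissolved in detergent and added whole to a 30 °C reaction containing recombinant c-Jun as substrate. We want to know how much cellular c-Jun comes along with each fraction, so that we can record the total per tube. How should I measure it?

A supposedly nuclear protein in a mitochondrial pellet makes me pause. Markers mislead when their presence is used to infer one source and a second source exists. That happens in HepG2: mitochondria hold their own c-Jun and Jun-D, so these bands can make clean fractions look contaminated, and nuclear carryover has to be judged by histone H3.

But am I inferring a source? The entire pellet is dissolved and goes into the tube. A molecule from a mitochondrion adds to the total exactly as one from a stray nucleus does. Some of my signal may well be mitochondrial, and the answer stays the same.

An ordinary quantitative c-Jun western will do. I'll run an aliquot of each dissolved fraction beside a dilution series of the recombinant protein, stay within the linear range, and report the amount per reaction.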